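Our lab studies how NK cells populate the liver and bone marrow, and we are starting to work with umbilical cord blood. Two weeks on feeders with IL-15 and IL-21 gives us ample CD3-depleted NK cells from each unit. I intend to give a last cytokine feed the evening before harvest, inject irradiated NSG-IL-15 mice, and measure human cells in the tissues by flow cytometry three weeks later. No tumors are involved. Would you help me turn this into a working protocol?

Drop that last feed and let the cells spend their final two to four days without cytokines. Feeding to the end seems protective, but it sends them into the mouse at a high level of activation. Irradiated IL-15 transgenic recipients can then lose weight within 48 hours as human IFN-γ appears in their plasma. Most recover, but some donors' cells make them seriously ill. Neither CD3 depletion nor rinsing at harvest quiets the NK cells.

First, expand each unit for about fourteen days, avoiding re-expansion of a frozen product. Grow more than you need, because some cells will be lost during the rest.

Second, irradiate four days ahead of transfer. Your strain tolerates 1.5 Gy, although it maintains fewer circulating NK cells than NOG-IL-15, for which you would begin at 0.9 Gy.

Third, two days ahead of transfer, wash away the expansion medium. Resuspend at roughly one million cells per mL in RPMI containing 10% serum, and leave cytokines out of any top-up. The cells regain IL-15 support once inside these mice, so do not assume the same plan suits ordinary NSG hosts.

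Fourth, compare samples from the start and end of the rest. Look for a decline in CD69 without a decline in viability, CD16, NKp46 or NKG2D.

Fifth, record starting weights and inject ten million washed cells per mouse in one intravenous dose. Continue weighing every day, and act on your approved humane endpoints.

Support for this method is still slim, and you should verify it with cord blood. Try each unit in a small irradiated group, checking for stable weight, minimal early plasma human IFN-γ and surviving human CD45⁺CD56⁺ cells at three weeks. If activation or weight loss continues, extend the rest to four days or choose another unit. Then run the tissue study with identical handling throughout.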